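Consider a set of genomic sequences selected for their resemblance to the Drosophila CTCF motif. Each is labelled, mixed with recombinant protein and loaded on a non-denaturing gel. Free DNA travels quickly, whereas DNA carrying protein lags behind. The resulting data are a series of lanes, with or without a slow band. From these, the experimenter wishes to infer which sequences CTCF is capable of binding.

Screen with full-length GST-CTCF, and draw no conclusion from a blank lane obtained with its zinc fingers alone. This follows from how a band arises.

With protein in excess over probe, the bound fraction is approximately P/(P + Kd), where P is the free active protein concentration and Kd is the dissociation constant. Both depend on the construct. Removing residues outside the fingers could raise Kd, while poorer folding could lower P. Either can make a band undetectable at one site while leaving it visible at another. The fly fingers can indeed miss real sites, although the mechanism and frequency are uncertain. Each step follows from this reasoning.

First, the reagent must represent the whole protein. Fuse the entire coding sequence to GST and purify it from E. coli, which makes sufficient active material. Verify an intact product of about 120 kDa, and respond to degradation with cooler induction.

Second, complexes must form. Combine 0.2 µg of fusion with a labelled 150–250 bp probe for 15 minutes at room temperature. A suitable medium is PBS (pH 7.4) plus 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC).

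Third, large complexes need large pores. Use 3.5% native polyacrylamide in TAE, at 12 V/cm and 4°C for three hours.

Fourth, P counts molecules, so any optional fingers-only comparison must be equimolar. Since pmol = ng/kDa, the starting amount is 200/120, or about 1.7 pmol.

Fifth, a blank may mean that P was too low. Accept it only across a full-length titration that shifts a known site. Conversely, accept a full-length shift whatever the fingers do, provided GST alone and unrelated DNA give none. Motif mutation settles lingering doubts about specificity.

Finally, the equation contains no chromatin, so occupancy in cells must be measured independently.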